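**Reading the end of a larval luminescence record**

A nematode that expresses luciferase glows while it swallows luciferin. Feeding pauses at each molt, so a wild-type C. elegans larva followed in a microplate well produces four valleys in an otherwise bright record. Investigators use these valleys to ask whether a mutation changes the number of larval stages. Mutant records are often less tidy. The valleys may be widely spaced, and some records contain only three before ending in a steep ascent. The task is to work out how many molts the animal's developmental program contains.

A quick verdict of "three molts, then death by bursting" can be wrong about the count, the injured tissue and the time of death. Vulval bursting does raise the signal. However, an ascent standing in for a valley can also mark a molt at which the pharyngeal cuticle fails to come away. In susceptible strains this can involve much of the population, making a four-molt mutant appear precocious.

Begin by grouping the records into those with regular valleys, a clean halt to molting, an ascent instead of a valley, an ascent after a completed valley, or partial valleys. The third pattern suggests failed shedding, the fourth suggests bursting if it follows the last molt, and the fifth may represent an abnormal molt. Identify molts by their sequence in each animal, because lengthened stages defeat alignment with wild type.

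The diagnosis depends on seeing the animals that produced the records. End a run after the event and retrieve them well by well, together with normally behaving animals of the same genotype. A strain that sheds badly in liquid can look normal on agar, so plate cultures are no substitute.

View the head and vulva by differential interference contrast. Failed shedding leaves the old cuticle connected through the mouth plug and, when severe, partly rips out the pharynx. Bursting expels tissue at the vulva. Retained late-stage embryos speak against immediate death, though starvation alone may explain their retention.

List finished and attempted molts separately, along with the culture conditions. Three valleys and a verified shedding failure indicate four molts, the last defective. True bursting gives only a lower bound, and further molts can be sought by blocking vulval development with cdk-1 RNAi alongside an empty-vector control.

The association with shedding rests on endpoint observations of lin-28; lin-46 double mutants, and the added light has no established cause. Other genotypes and other molts therefore require their own anatomical confirmation.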